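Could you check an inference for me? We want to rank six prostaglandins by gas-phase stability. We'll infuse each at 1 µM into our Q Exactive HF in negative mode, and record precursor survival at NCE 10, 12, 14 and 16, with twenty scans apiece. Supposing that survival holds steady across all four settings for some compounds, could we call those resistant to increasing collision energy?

Your inference takes four settings at the bottom of a control to be four different treatments. Near its limits, equipment can accept a new number without doing anything new, and the sample then looks indifferent to a change that it may never have felt.

Here the control is NCE, and the apparent indifference would be credited to the molecule, so you could call a fragile prostaglandin robust. On the HF, lipid mediator spectra are often flat below about NCE 18. A minimum applied energy would explain that, though the cause isn't established. Steady survival from 10 to 16 therefore wouldn't support your claim.

Compare replicate scans at 10, 18 and 20 for each compound. Add lower points if 10 and 18 differ, and look higher for the edge if all three agree. If only 20 differs, run 10, 18, 20, 22, 24, 27, 32 and 40, and base your ranking on curves fitted above the edge.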